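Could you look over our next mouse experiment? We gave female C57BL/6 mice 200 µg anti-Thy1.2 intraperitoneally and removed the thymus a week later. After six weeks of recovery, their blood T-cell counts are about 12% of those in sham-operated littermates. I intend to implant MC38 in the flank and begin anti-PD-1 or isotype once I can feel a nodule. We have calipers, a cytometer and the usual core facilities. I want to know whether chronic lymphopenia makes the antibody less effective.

The T cells that survive depletion still work, and they can be enough against a just-palpable MC38 tumor. Your schedule could therefore produce good responses in both hosts despite a real deficit.

Begin with a small comparison of antibody and isotype at several starting sizes, including 100–200 mm³. Whether normal mice respond at that size varies between laboratories, for unknown reasons. Include your depleted mice, since a sham response cannot tell you whether the hosts differ. If antibody alone separates them, keep that design.

If it does not, as when large tumors resist even in shams, give chemoradiotherapy first. This probably frees antigen and demands more T-cell expansion than depleted mice can manage, so that only shams benefit from blockade.

1. Put 100,000 cells subcutaneously in the thigh, where you can irradiate while shielding the body.
2. When length × width²/2 reaches 100–150 mm³, randomize within each host to anti-PD-1 or isotype. That is day 0.
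3. Give every mouse 12 Gy locally and a single intraperitoneal dose of cisplatin at 4 mg/kg that day.
4. Follow with 10 mg/kg antibody intraperitoneally on days 2, 5 and 8.
5. Measure three times a week until your approved humane endpoint, and test the host × treatment × time term in a mixed model of log volume.
6. Sample separate mice on days 6, 9 and 12. Count PD-1-positive and PD-1-negative tumor CD8 cells separately, because bystanders can keep the total normal. In draining nodes, take absolute counts of CD44-positive, PD-1-positive CD8 cells, since percentages can conceal a loss.

The regimen has little independent confirmation, so try it at small scale first. Sham tumors should regrow after chemoradiotherapy and do clearly better with anti-PD-1 added, or the comparison tells you nothing. Equal benefit in both hosts calls for a harder setting. Report everything you tried, and state that the result concerns blockade after chemoradiotherapy.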